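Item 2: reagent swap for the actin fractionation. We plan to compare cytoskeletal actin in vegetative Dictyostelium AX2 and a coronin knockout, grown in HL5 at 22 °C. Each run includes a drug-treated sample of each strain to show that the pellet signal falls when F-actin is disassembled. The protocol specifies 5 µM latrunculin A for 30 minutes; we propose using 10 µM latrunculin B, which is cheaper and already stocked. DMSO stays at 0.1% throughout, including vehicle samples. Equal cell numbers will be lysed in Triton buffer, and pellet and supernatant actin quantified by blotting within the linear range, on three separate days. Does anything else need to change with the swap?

Latrunculins A and B both sequester actin monomers, so filaments disassemble as they turn over. The swap therefore preserves the mechanism on which the control depends. Latrunculin B is generally less potent, but the concentration is being doubled, and 10 µM is a reasonable dose for disrupting the rapidly cycling actin of Dictyostelium.

Could the drug fade during treatment? Latrunculin B can lose effectiveness over long incubations, particularly with serum. HL5 contains no serum, and the exposure is only 30 minutes at 22 °C, so that gives little reason to lengthen the protocol or add a second dose. Solvent effects are also accounted for, because DMSO remains at 0.1% in both treated and vehicle samples.

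What about the knockout? Coronin promotes filament turnover, so cells lacking it might disassemble their actin more slowly and retain more in the pellet. That would apply to latrunculin A as well, however, and half an hour is long compared with normal cortical turnover. Each strain also has its own treated sample in every run, so a weak response would be visible without a separate pilot.

Does the control need to match latrunculin A quantitatively? Its stated job is to show that the pellet signal falls when F-actin is disassembled. That requires a clear decrease, without demanding complete depletion or equal residual signal in the two strains. The biological comparison comes from the samples without drug, which the substitution does not touch. Potency would matter more if the treated pellet were being subtracted as a true zero, but that is not proposed.

Equal cell numbers, measurement of both fractions within the linear range, and three separate days already make such a decrease interpretable. A side-by-side titration would mean buying the more expensive compound to answer a question this experiment does not ask.

Use 10 µM latrunculin B for 30 minutes and leave the rest of the protocol as written.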